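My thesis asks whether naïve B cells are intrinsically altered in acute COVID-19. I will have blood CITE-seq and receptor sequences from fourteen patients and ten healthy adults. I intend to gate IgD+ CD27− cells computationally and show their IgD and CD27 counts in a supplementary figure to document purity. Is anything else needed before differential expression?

Yes, you need evidence independent of the gate. Your figure will look pure because those counts selected the cells. Yet around three in ten cells in such a gate can be classified as memory using RNA, protein and receptors together. The proportion can track disease and resemble an intrinsic alteration. Not all labs see the same thing, and fluorescence sorting appears much cleaner, so examine your own samples.

After confirming that IgD+ CD27+ cells are distinguishable, plot mutations per heavy chain, split by isotype, for a few donors from each group. Put their memory cells alongside as positive controls. An unswitched receptor does not exclude memory, and a few mutations do not prove it.

Should memory-like sequences be common, review staining before trying non-linear CD20-low/mid, CD24-low/mid, CD21-mid gates. Recheck purity and yield, since cells are lost and disease confounding can remain.

If both groups are unswitched and close to germline, proceed unchanged. If contamination differs, claim only the effects you can confirm in individually classified naïve cells.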